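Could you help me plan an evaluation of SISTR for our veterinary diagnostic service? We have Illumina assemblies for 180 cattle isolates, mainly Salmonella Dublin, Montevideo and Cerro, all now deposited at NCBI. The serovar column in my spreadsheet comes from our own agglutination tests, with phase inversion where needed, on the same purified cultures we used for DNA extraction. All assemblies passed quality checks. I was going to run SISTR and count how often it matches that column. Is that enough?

Yes, that comparison suits your data. Extra work on the labels is needed when they are a database's precomputed predictions. Those may not reproduce even with the same software, and they can make a sound tool appear wrong. In that case you would rerun the caller and resolve conflicts with antigen-gene trees and genome clustering.

Your names came from antisera applied to the very cultures you sequenced. Depositing the genomes at NCBI does not change that, so use your column as the reference.

1. Run one version of SISTR on all 180 assemblies and record the settings.
2. Decide beforehand that you will score its overall call, and how you will treat ambiguous or missing results.
3. Divide matching calls by isolates compared, and give a binomial confidence interval.
4. Report each serovar separately as well, so that a common one cannot mask trouble with a rare one.
5. For any mismatch, check sample identity and repeat the agglutination, reporting this follow-up alongside the original score.

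Your conclusion will apply to the serovars represented in the panel.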